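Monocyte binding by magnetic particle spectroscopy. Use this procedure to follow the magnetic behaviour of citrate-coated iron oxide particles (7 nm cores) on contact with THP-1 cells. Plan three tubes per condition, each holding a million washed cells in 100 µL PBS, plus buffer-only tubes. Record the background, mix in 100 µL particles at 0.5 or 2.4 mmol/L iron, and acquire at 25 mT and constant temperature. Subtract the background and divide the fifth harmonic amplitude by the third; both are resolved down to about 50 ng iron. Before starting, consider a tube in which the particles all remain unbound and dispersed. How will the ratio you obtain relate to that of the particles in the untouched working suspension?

The harmonics arise from the nonlinear magnetisation of the particles. Each amplitude scales with the amount of iron, so dividing the fifth by the third cancels the amount and leaves a measure of core properties, relaxation and aggregation.

Could the twofold dilution or the choice of dose shift the ratio anyway? That would require either magnetic interaction between particles or a signal near the noise floor. Even at the higher final concentration of 1.2 mmol/L, dispersed 7 nm cores are roughly 200 nm apart, where dipolar coupling is negligible. The tubes contain about 2.8 or 13 µg iron, roughly 55 or 270 times the detection limit, so both harmonics are well resolved after background subtraction.

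A tube of unbound, dispersed particles will therefore give the same ratio as the untouched working suspension, within measurement error, at either dose. Use the buffer-only tubes as this reference, and read a reproducible departure from them as a change in the particles' magnetic behaviour caused by the cells.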